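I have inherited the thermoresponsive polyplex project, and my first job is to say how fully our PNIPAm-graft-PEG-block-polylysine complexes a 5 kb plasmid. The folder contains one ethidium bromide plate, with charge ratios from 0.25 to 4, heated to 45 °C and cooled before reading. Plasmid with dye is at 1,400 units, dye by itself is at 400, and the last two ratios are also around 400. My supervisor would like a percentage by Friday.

I am tempted to write 100% exclusion, but is 400 really the floor? This type of polymer can take about a quarter off ethidium's fluorescence unaided. That would put the floor at 300 and leave 100 units coming from DNA, a tenth of the reference span. The quarter is only a preliminary figure, so "perhaps 90% to 100%" is all I can say until I measure it.

What I need most is a plasmid-free twin of every sample, with identical polymer, dye and buffer, taken through the same incubation, heating and cooling. I'll read the twins (P) together with new polyplexes (S), plasmid with dye (D) and dye by itself (B). Then 1 − P/B gives me the quenching at each dose, and 100 × (S − P)/(D − B) gives me relative dye accessibility.

I'll check that this flattens out and back it with a gel shift. It will still be an estimate, because bound polymer may quench differently. Any claim about compactness must wait for light scattering.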